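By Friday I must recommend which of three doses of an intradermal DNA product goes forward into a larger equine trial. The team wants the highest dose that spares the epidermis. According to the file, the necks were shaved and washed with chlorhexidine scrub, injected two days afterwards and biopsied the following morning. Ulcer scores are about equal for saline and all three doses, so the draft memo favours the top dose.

That choice assumes these biopsies could reveal epidermal harm. Shaving and scrubbing can leave horses with microscopic ulcers and dermatitis days later, even in skin that looks recovered, so equal scores may conceal a dose effect. I will check the saline slides first. If they are ulcerated, I will write that epidermal safety is unestablished at every dose. Before choosing, I will request a pilot with gentle clipping, shaving only immediately before biopsy, and both untouched and prepared but uninjected controls. That remedy is untested, so those controls must confirm it works.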